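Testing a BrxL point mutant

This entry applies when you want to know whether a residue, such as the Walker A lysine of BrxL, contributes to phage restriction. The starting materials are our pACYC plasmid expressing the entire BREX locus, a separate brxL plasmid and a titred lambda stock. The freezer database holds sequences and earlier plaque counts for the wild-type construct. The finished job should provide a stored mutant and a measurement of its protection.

Most people would recover the assembly in DH10B, miniprep it and move it to the assay strain. With a complete defence operon, that first passage can leave you with nothing but inactive copies, possibly because the working system harms the host.

1. Choose a strain known to keep the wild-type operon intact and restrict phage. This matters more than anything else below, because later steps cannot restore a damaged plasmid. ER2683 can serve for BREX, but check the records for your locus. If no host is established, transform a wild-type assembly into several and compare the proportions of intact, active clones.
2. Introduce and confirm the mutation in the plasmid carrying brxL alone. This keeps the editing separate from the active system, and an ordinary cloning strain is fine if the gene is harmless.
3. Amplify mutant brxL, and amplify the remaining operon plasmid in two overlapping pieces. Gel-purify the three products to remove unwanted DNA, then assemble them. Prepare a wild-type assembly too, for diagnosis.
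4. Transform directly into the chosen strain, recover, and plate on 25 µg/mL chloramphenicol for our chloramphenicol-resistant vector. Any intermediate host gives defective copies a chance to take over.
5. Sequence several plasmids completely, since damage may lie far from brxL or any junction. Freeze correct clones in the same strain.
6. Plate phage on the mutant, wild type, empty vector and brxL deletion, using at least three biological replicates. Divide the empty-vector titre by each test titre to obtain fold protection. The deletion shows what losing the gene actually does.

If assorted inactivating changes keep appearing, switch strains before screening further or calling the mutation toxic. Suspect host intolerance when both assemblies suffer, the mutation when only its assembly suffers, and a template or primer when one error recurs.

This guidance rests on limited, qualitative evidence. Operons already shown to be stable in a cloning strain can stay there.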